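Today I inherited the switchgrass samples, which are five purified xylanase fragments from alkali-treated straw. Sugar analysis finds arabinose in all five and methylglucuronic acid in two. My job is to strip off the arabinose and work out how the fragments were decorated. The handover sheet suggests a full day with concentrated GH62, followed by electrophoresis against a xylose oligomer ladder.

That sheet assumes a suitable linkage guarantees cleavage. I need to know about the flanking xyloses as well. An arabinose next door to another arabinose or to methylglucuronic acid may stay attached despite a full day of concentrated GH62. The acidic fragments are obvious candidates, but the neutral ones could contain consecutive arabinoses.

GH51 can remove those crowded residues, so I will set up three tubes per fragment, containing buffer, GH62 or GH51. I will judge movement against the buffer tube, as the ladder cannot count sugars in branched molecules.

If both enzymes give the same product, I will pencil in isolated arabinose. If only GH51 acts, I will suspect a substituted neighbour. If neither acts, I will try a GH3 that removes xylose caps, though crowding could hinder that too. Actual positions will need tandem MS or NMR.

Other groups have had mixed results, and I do not know our enzymes. I should first run known isolated and adjacent substitutions, which will also reveal a dead stock.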